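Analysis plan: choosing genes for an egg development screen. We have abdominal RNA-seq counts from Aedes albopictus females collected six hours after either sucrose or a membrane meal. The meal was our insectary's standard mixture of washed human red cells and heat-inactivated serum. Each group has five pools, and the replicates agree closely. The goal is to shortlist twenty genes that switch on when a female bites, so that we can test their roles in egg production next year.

Heating serum disables components that otherwise stay active in the midgut for hours, and it can shift hundreds of host genes, including some involved in oogenesis. Our counts therefore describe a processed meal and could omit good candidates.

Before shortlisting, we will split each donor's fresh serum, heat half at 56°C for 30 minutes, and mix each half 1:1 with the same washed cells. We will feed both alongside sucrose. Candidates will be ranked on unheated versus sucrose, while unheated versus heated will show which depend on preparation. Until then, any ranking is provisional.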